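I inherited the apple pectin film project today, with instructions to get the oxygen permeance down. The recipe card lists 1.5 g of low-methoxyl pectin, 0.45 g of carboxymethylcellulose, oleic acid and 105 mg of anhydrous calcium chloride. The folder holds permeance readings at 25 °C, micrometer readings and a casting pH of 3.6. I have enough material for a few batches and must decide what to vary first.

Calcium can bridge pectin chains only where their carboxyl groups are ionized. With a pKa near 3.5, our pH gives 1/(1 + 10^(3.5 − 3.6)), or a little over half. The chloride itself acidifies the mix, so my first instinct, adding more, would leave that problem in place and might crack the films.

I will vary the anion instead. Our 0.95 mmol of calcium corresponds to about 176 mg of anhydrous calcium propionate, or 167 mg of the acetate monohydrate. Either is basic enough to bring the pH to around 4.4–4.8 and ionization to about 90% or above. I expect less oxygen to get through, though extra crosslinking is only the probable explanation.

I'll add the dissolved propionate slowly to the hot, well-stirred blend and confirm the pH after cooling. It will be more viscous, so I may need the casting blade.

Experience elsewhere is mixed, which means I need my own equimolar chloride controls. I'll run replicates at our working humidity and judge them on permeance times thickness before rewriting the card.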